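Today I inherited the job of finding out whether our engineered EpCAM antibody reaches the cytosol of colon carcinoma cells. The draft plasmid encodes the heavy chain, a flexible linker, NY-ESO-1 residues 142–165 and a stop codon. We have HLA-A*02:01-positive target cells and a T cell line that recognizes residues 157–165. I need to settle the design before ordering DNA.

The usual design ends at the epitope to spare the proteasome a cut, but that cut is my evidence of cytosolic entry. With residue 165 exposed, the fusion could load surface HLA directly and activate T cells without entering anything.

I will keep the upstream flank and continue the native sequence to 178 or 180, giving tails of 13 or 15 residues. A tail shorter than seven would probably block outside loading but fail to be processed. These lengths come from a single epitope and platform, so I will order both, plus a version ending at 175.

Each goes onto cells at 0.2–1 µM, for 3 hours at 4 °C or 18 hours at 37 °C. I will keep the strongest one that stimulates only after warm incubation.

Before claiming delivery, I want baseline responses with an escape-deficient carrier and with HLA-matched EpCAM-negative cells, and a large drop after TAP knockout. Proteasome, ERAP1 and ER-to-Golgi inhibitors should each nearly eliminate interferon-gamma release while leaving the response to pulsed peptide intact.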